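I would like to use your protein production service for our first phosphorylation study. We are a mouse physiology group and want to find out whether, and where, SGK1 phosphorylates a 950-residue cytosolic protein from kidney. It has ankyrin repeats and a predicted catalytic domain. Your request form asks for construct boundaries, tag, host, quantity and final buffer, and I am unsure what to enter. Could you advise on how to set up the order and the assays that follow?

We suggest ordering the full-length protein from insect cells and buying active SGK1, which needs activating phosphorylation and is harder to make. On the form, enter:

1. For boundaries, give residues 1 to 950 and the kidney isoform's accession number, since sites often lie outside folded domains.
2. For the tag, request a cleavable N-terminal Twin-Strep tag.
3. For the host, choose Sf9 cells with a small expression trial. If that fails, overlapping fragments in E. coli that keep domains intact are a cheaper fallback. These can test falsely negative, possibly through misfolding, so before dropping a region, try pieces of about 120 residues around its predicted sites (RxRxxS/T), even within a domain. Cutting can expose buried sites, so check hits in the native protein.
4. For quantity, request 0.5 to 1 mg at about 1 mg/mL, frozen in small aliquots.
5. For buffer, enter 25 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 0.5 mM TCEP.

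First incubate 2 µg protein with 50 ng SGK1, 100 µM ATP and 10 mM magnesium chloride for 30 minutes at 30 °C. Detect phosphorylation with radiolabelled ATP or a phospho-Akt-substrate antibody, since the kinases share a motif, though the antibody can miss sites. Include NDRG1 as a positive control, plus reactions lacking kinase or substrate.

Next, send nonradioactive reactions with and without SGK1 for mass spectrometry, because insect cells add phosphates themselves. Confirm candidate sites with alanine mutants, including conserved sites with weaker signals, then look for them in kidney from aldosterone-treated or SGK1-deficient mice, snap-frozen and lysed with phosphatase inhibitors.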